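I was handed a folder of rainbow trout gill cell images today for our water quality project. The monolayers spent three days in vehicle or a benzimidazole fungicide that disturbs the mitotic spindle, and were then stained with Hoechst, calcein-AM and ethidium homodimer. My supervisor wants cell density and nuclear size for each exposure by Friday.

Since mitosis is disturbed, I cannot assume one nucleus per cell. A cell that loses its Hoechst signal would drop out of a nuclear count, possibly without turning ethidium-positive. I will outline bodies from calcein alone, add the dead cells, and then score the DNA in each as intact, fragmented or undetectable. Each well gets a total and those three fractions, with size reported only for visible nuclei. I don't know whether trout cells respond this way. If a pilot shows one nucleus in nearly every body at all exposures, counting nuclei will do.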